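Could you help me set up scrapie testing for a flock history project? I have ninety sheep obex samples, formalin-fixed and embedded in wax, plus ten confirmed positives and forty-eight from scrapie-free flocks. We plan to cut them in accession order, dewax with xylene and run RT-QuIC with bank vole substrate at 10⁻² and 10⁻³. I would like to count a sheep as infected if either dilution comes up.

Change the cutting first. Give every obex a fresh blade for facing and another for sampling. If a control reacts or a result looks doubtful, recut that way, as sporadic signal may disappear on rerunning but microtome contamination can come back.

Then drop the either-dilution rule. Those concentrations will probably amplify, but some laboratories see uninfected tissue react there. Titrate your positives and all forty-eight identically processed negatives, and adopt the single dilution that divides them best. Begin at 10⁻⁴ tissue (1:1,000 from 10% homogenate), letting your own titration decide for sheep and vole substrate.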